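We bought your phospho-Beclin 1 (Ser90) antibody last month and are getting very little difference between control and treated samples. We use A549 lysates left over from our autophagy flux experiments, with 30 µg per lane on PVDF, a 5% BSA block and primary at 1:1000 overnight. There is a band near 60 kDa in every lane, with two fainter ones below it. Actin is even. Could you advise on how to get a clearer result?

The first thing to check is whether your flux samples, including the controls, received bafilomycin. A routine 100 nM for three hours can raise Ser90 phosphorylation even in fed cells, probably through oxidative stress, so a genuine band in the controls may be hiding a treatment effect. Chloroquine may not behave the same way and would need its own check. If you have lysates from wells without inhibitor, compare those first.

The next possibility is that the phosphate has been lost. Lysates made for LC3 and p62 often lack phosphatase inhibitors, and repeated thawing makes matters worse, leaving mainly background signal. Your treatment may also have little effect on this site, or its effect may have peaked before the harvest.

One fresh experiment should help separate these. Grow A549 cells to about 70% confluence and refresh the medium two hours beforehand. Compare untreated cells, your treatment at an early and the usual time point, one hour in EBSS as a positive control, and lysosomal inhibitor alone if you used one. Lyse on ice with fresh protease and phosphatase inhibitors, and freeze single-use aliquots. Normalise to total Beclin 1, as actin only confirms loading.

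A stronger band with inhibitor alone than in untreated cells means you should use separate, inhibitor-free wells for this blot. If EBSS works but your treatment does not, the antibody is performing and the issue is the treatment or its timing. Please note that A549 cells lack functional LKB1, so responses that depend on AMPK, such as those to glucose withdrawal, can be weak. HeLa cells share this defect, so HEK293 would be a better comparison.

Your blotting conditions are reasonable, and 60 kDa is the expected size. The fainter bands could be degradation products or cross-reactivity. Use TBST for washes and dilutions, and make sure the exposure is not saturated.

If there is still no difference, check whether the 60 kDa band disappears after lambda phosphatase treatment or Beclin 1 knockdown. If it persists, please send us the uncropped blots and lot number so that we can investigate the antibody.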